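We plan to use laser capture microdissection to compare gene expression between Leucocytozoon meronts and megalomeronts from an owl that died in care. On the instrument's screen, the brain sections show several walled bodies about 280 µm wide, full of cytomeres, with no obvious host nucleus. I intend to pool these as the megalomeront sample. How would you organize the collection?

Identify each wall before cutting, because ordinary meronts crowded inside a vessel look just like this, and you could end up comparing meronts with meronts. Stain flanking sections with H&E and for alpha-smooth muscle actin. Look for a cellular lining, erythrocytes within an intact wall, and vascular branches. Where these agree with actin labeling of the wall, collect the body separately as an intravascular meront cluster. No feature suffices alone. Pool as megalomeronts only those that further levels show to occupy one cell with a greatly enlarged nucleus, and leave unresolved bodies out.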